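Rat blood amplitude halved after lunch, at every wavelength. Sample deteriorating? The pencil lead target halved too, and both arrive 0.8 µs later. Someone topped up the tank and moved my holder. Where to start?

Start with the holder position. Pencil lead doesn't deteriorate, so the shared drop points to the setup, and your blood is probably fine. Sound travels about 1.5 mm per microsecond in water, which puts the targets roughly 1.2 mm farther from the transducer. The holder probably shifted sideways too, out of the acoustic focus or the laser spot.

Work through these with the pencil lead at one wavelength:

1. Move the holder about 1.2 mm toward the transducer to recover the morning's arrival time, then adjust sideways, height and tilt for maximum signal. If the amplitude returns, you're done.
2. If it stays low, check that the light is centered on the target. A higher water level can shift a beam entering at an angle through the surface.
3. Clear any bubbles from the transducer face, window and target with a gentle syringe jet, since fresh water releases gas.
4. Check the water temperature and pulse energy. Cooler water delays arrivals and weakens the blood signal, though it is unlikely to explain this much delay alone.

Once the lead reads as before, remix the blood and remeasure. If you can't fully recover the signal, repeat the set in the new geometry with its own lead reference, because scaling by two is only approximate. Then mark the water level and fit a stop for the holder.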